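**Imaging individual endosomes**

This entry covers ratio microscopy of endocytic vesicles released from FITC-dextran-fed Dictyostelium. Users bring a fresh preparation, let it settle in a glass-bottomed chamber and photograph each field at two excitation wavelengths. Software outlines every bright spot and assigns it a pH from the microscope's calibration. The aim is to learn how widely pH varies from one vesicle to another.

Organelles are commonly prepared in cytosol-like KCl, but upwards of about 25 mM monovalent ions can cluster these vesicles and weaken their acidity. The software may then score several alkalinized vesicles as one.

1. Base the isolation medium on 210 mM sucrose, which gives osmotic support without ions. Include 20 mM HEPES, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh dithiothreitol.
2. Use Tris to reach pH 7.3, because KOH and NaOH add cations that probably exchange for luminal protons.
3. Filter-lyse and centrifuge in this medium, keeping it cold and avoiding long purifications. Acidity lost here may stay lost despite ATP.
4. Image promptly in the same medium plus 1 mM ATP and 10 mg/ml bovine serum albumin. Use it for chamber rinses too, since saline reintroduces salt and even brief sucrose dilution can raise vesicle pH.
5. Finish with 2 µM nigericin to confirm that the spots held a gradient.
6. On first use, image several salt concentrations at fixed osmolarity. Outcomes vary across laboratories, so establish where your own vesicles begin to cluster or alkalinize.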